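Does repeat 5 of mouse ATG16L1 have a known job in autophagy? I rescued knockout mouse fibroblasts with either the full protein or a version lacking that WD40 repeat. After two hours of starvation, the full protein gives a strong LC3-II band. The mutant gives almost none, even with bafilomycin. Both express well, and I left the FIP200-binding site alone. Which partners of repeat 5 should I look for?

**Best answer:** Before hunting for partners, delete the entire WD40 domain and compare at matched expression. Losing any one repeat breaks the propeller, which can abolish lipidation and prevent FIP200 binding despite an intact site. Losing all seven is usually milder, so if that construct outperforms yours, suspect interference from the remnant.

Follow starvation for 12 hours, with and without bafilomycin, because the domainless protein can respond hours late. Measure unstimulated protein turnover too, since it can stay low. Labs disagree about these effects, so verify them in your fibroblasts.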